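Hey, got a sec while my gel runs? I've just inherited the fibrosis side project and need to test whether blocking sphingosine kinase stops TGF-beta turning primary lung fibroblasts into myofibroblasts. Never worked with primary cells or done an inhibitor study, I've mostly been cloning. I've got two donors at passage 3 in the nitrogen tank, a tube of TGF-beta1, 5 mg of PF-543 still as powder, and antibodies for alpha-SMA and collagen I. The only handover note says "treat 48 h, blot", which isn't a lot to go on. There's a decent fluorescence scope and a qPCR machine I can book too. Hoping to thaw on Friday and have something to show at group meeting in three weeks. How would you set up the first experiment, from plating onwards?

Sure! I'd run vehicle, TGF-beta1, PF-543 alone and the combination in both donors, with a 48 h blot as the main readout.

- On Friday, thaw each donor into a T75 in DMEM with 10% FBS, unless their records specify otherwise, and change the medium the next day. Split at 80% confluence, freeze spares and stay below about passage 7.
- Dissolve the PF-543 to 10 mM in DMSO, about 1.07 mL for the free base or 1.00 mL for the hydrochloride, and freeze aliquots. Check whether the TGF-beta needs reconstituting, usually in 4 mM HCl with 0.1% BSA.
- Late next week, seed about 150,000 cells per well in six-well plates. Once they are roughly 80% confluent, rinse and switch to 0.5% FBS overnight and throughout treatment. Serum brings its own TGF-beta and S1P, the kinase's product, which might mask the inhibitor's effect.
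- Pretreat for 1 h with 0.1 or 1 µM PF-543, then add 2 ng/mL TGF-beta1, keeping DMSO at 0.1% throughout. With both doses, that's one plate per donor. Add 50 µg/mL fresh ascorbate daily to support collagen production.
- At 48 h, photograph the wells, lyse in RIPA with protease inhibitors and blot, normalising to total protein. Check whether your collagen antibody needs non-reducing conditions.

If you can borrow SB431542, an extra well at 10 µM gives you a positive control for blockade. Count cells in parallel wells too, so toxicity doesn't pass for protection.

Use week three for a repeat, adding coverslips for alpha-SMA stress fibres, which are better evidence of myofibroblast conversion. If induction is weak, extend to 72 h or try ACTA2 and COL1A1 qPCR at 24 h. Plastic itself activates fibroblasts, so expect some baseline alpha-SMA.

Show the donors separately at group meeting. PF-543 is SPHK1-selective at 0.1 µM but starts to reach SPHK2 in the low micromolar range. A negative result leaves SPHK2 open and needs an S1P measurement to confirm inhibition, while a positive one is worth backing up with SPHK1 siRNA. If it does nothing or only works at 1 µM, repeat in delipidated FBS to check for masking by leftover serum S1P before turning to SPHK2.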